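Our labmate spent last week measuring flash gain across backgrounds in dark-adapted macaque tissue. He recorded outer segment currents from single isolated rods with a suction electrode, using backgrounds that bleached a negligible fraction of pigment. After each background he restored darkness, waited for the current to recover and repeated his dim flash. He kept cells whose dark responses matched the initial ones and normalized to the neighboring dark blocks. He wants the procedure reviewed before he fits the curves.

His procedure is appropriate. Returns to darkness are unreliable in On parasol ganglion cells, where a nonlinearity in the retinal circuit suppresses weak responses by an amount that depends on previous illumination. Those recordings need their dark data collected first and a dim background for tracking drift. He measured the outer segment current of isolated rods, however, so his signal never passes through that circuit. With negligible bleaching and time for recovery, darkness is the ordinary reference for this preparation.

He can finish the analysis in the usual way.

1. He should confirm that the dim flashes fall within the linear range, where responses superimpose after division by flash strength.
2. For each background, he should select trials taken after the current and flash response had settled.
3. He should subtract the preflash baseline, average the trials and divide peak amplitude by flash strength. Many trials are needed because the number of photons absorbed varies from flash to flash.
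4. He should compare each recovered dark block with the first, allowing for that variability. Response time course provides another check, as does the dark current if he delivered saturating flashes. Lasting changes justify dropping the affected portion.
5. For accepted portions, he should divide gain on each background by the average dark gain immediately before and after it, as he has done.
6. He should fit G/Gdark = 1/(1 + I/I0) for each rod, where I is background intensity and I0 is the intensity that halves gain, and inspect the residuals for systematic departures.
7. He should report I0 across cells, together with his light calibration, recovery intervals and exclusion rule.

He should expect the rods to need considerably more light to halve their gain than ganglion cells do, since the circuit adapts at dimmer levels. That difference would be no reason to repeat the recordings.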